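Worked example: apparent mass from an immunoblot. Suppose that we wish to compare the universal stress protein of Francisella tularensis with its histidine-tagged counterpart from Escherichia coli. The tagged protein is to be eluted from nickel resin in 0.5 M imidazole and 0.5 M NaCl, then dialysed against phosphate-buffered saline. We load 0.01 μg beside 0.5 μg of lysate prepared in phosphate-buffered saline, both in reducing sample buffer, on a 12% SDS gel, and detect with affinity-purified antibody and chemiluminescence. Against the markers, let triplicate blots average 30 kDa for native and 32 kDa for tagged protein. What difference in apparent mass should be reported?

If the 2 kDa gap were misleading, the cause would have to be something that shifts a sample lane while leaving the markers and antibody recognition normal. Salt is one candidate, since 0.5 M NaCl with 0.5 M imidazole can disturb stacking and distort bands, and it would do so on every replicate. Here, however, the eluate is dialysed against phosphate-buffered saline, the same buffer used for the lysate. Even a single hundredfold exchange at equilibrium would leave only about 5 mM imidazole and a few millimolar extra NaCl, before further dilution to load 0.01 μg. A meaningful shift would probably require an excess of hundreds of millimolar, so this explanation does not hold up.

Unequal loading is another candidate, because crowded lanes can displace bands and saturated chemiluminescence can obscure their centres. Yet 0.5 μg of lysate is far below the tens of micrograms that a lane normally tolerates, and 10 ng of purified protein is an ordinary immunoblot load. A 2 kDa gap near 30 kDa corresponds to roughly 1–2 mm on a 12% minigel, which is resolvable between adjacent lanes. Errors in marker calibration would affect both bands similarly and largely cancel.

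The difference to report is therefore 32 − 30 = 2 kDa, with the tagged protein having the higher apparent mass. This is consistent with a histidine tag and linker, since six histidines contribute about 0.8 kDa and common vector extensions bring the total to roughly 2–3 kDa.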